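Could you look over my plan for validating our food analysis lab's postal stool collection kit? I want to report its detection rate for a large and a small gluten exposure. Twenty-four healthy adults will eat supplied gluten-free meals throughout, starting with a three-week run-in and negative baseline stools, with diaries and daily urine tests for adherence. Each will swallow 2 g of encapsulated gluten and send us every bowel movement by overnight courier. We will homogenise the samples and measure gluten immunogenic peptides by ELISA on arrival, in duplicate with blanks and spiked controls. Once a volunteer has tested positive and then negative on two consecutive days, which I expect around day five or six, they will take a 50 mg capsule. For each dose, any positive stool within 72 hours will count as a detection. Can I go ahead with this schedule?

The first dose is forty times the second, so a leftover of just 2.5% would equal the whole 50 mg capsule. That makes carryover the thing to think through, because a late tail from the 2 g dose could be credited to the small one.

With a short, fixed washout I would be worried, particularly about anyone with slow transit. Your rule adapts to each person, but do two negative days show that the bowel is clear? They show only that those particular stools were below the cutoff. The colon holds and releases its contents unevenly, so material from the large dose could still emerge later. Homogenising evens out one stool without telling you about the next, and diaries and urine tests address fresh exposure only.

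You would be giving 50 mg just when such a remnant is plausible, then counting any single positive as a detection. That risks inflating the rate for the small dose, and you could not tell afterwards by how much. Just three such volunteers out of 24 would add over twelve percentage points.

I would reverse the order before going ahead. Give 50 mg straight after the negative baselines, when three weeks without gluten make a positive easiest to interpret. Then give 2 g a week later, once stools are negative, whether or not the small dose was detected. Any remnant of 50 mg should matter little beside forty times as much.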